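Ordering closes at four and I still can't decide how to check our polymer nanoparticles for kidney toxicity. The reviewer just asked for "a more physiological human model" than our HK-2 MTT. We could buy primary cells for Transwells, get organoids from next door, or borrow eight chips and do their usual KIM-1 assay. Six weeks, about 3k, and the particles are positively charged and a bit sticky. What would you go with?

I'd order primary human proximal tubule cells and Transwells. They give you a polarised human epithelium with enough replicates for a dose response. Sticky cationic particles will coat chip tubing and channels, leaving the dose uncertain, and eight chips allow no room for failure.

1. Today, order low-passage cells, their medium, collagen IV, about 96 polyester inserts (6.5 mm, 0.4 µm pores), LDH and ATP assays, and one KIM-1 ELISA. That will use most of your budget, so confirm stock and borrow a TEER meter. Add a second donor only if the money stretches.

2. In weeks one and two, expand the cells, seed around 50,000 per insert and allow 7 to 10 days for TEER to plateau. Low values are normal for proximal tubule. Meanwhile, check particle size and aggregation in the dosing medium.

3. In weeks three to five, run three independent experiments in triplicate, dosing apically for 48 hours at four concentrations spanning your HK-2 effect range and expected exposure. Include vehicle and a positive control, such as 50 to 100 µM polymyxin B. Skip basolateral dosing unless it is central to your claim, as the membrane may trap the particles.

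4. Measure TEER, LDH, ATP and KIM-1, and stain spare inserts for ZO-1 and nuclei. Show uptake if your particles are labelled, since that makes a negative result much more convincing. Limit any such claim to 48 hours, as slower injury could be missed. Keep week six for repeats and writing.

Before using real samples, mix particles with KIM-1 standard and cell lysate to check recovery in each assay. Cationic particles can bind proteins or distort optical signals, making a toxic dose look safe. If they interfere, rely on TEER and cell counts.

Organoids are the better choice if primary cells can't arrive within ten days and your neighbours have a batch ready, although particles will penetrate unevenly. I'd use the chips only if flow matters to your claim, and only after confirming that particles come through a cell-free one. In that case, add live/dead counts in the chips at every dose. KIM-1 has to be expressed and shed, and can stay flat while cells die, even when polymyxin B raises it, so their usual assay alone couldn't show that your particles cause no injury.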